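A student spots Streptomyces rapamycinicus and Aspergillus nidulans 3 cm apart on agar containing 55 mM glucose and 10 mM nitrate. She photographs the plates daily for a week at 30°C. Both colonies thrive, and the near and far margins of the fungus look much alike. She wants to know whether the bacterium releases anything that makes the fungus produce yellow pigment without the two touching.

Suppose an amount Q of inducer reaches a patch containing fungal biomass B. If the cells share it, the dose per unit biomass is roughly Q/B. If pigment requires a dose T, the patch colours only when B ≤ Q/T.

Distance limits Q, while food throughout the agar raises B. Even minimal medium can therefore give an uncoloured margin although inducer is arriving.

She needs to lower B while still feeding the bacterium that supplies Q. It follows that the bulk agar should contain buffered salts with no added carbon or nitrogen, and that each organism should have its own food. She should fill one 15 mm well with Aspergillus minimal agar for the fungus and another with M79 agar for the bacterium, trying several separations.

Over about seven days at 30°C, yellowing of the thin facing mycelium before contact indicates induction, provided the far side and a fungus-only plate stay uncoloured. Enclosing the bacterium in dialysis tubing excludes unseen contact.

This dose model is plausible but unproven, because nutrients might also suppress pigment directly.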